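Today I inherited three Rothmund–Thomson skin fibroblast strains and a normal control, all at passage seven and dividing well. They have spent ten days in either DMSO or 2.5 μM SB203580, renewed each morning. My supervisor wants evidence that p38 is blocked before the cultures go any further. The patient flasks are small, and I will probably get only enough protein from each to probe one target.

That target should be total MK2, which p38 phosphorylates directly. Phospho-HSP27 is tempting, but Ser82 accepts phosphate from other kinases too. It could fade in my control yet hold steady in patient cells whose p38 is blocked.

I will pair DMSO and drug lanes for every strain and spread out the 45–50 kDa region. I want two bands with DMSO and only the lower one with drug, because the upper band is activated MK2. The evidence covers very few strains, so any of mine lacking a DMSO doublet stays undecided.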